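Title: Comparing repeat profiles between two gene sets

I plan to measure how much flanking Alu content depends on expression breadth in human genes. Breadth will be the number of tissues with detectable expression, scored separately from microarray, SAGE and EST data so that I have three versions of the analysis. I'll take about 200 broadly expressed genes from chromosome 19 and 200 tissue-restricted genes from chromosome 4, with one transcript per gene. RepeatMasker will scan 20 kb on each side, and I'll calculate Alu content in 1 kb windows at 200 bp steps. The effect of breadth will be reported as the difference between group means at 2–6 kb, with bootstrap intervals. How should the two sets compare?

Let's draw a two-by-two table of breadth against chromosome. We have filled only the diagonal: every broad gene comes from chromosome 19 and every restricted gene from chromosome 4. Anything that differs between those chromosomes will be counted as an effect of breadth.

How large is that background? Roughly, chromosome 19 is 26% Alu and 48% GC, while chromosome 4 is 7–8% Alu and 38% GC. They sit near opposite extremes of the genome, and both Alus and broadly expressed genes favour GC-rich, gene-dense regions. Across our 4 kb interval, that means about three or four Alus on chromosome 19 against one on chromosome 4. Genes picked without regard to expression could therefore differ by roughly 15–20 percentage points. Beside that, we might expect a breadth association of a few points once regional composition is matched. The background is probably several times the signal we want.

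Would our checks expose it? With 200 genes per group and a rough between-gene standard deviation of 15 points, the bootstrap interval would be about three points either side, so it would confidently surround a confounded difference. Microarray, SAGE and EST scoring would all agree because they share the same chromosome split. Adjusting for GC afterwards would help only partly, since overlap is limited and chromosome remains perfectly tied to group.

We should therefore expect the broad set to be much richer in Alus, perhaps 25–30% against about 10%, with a gap persisting out to 20 kb. But we cannot report that as the effect of breadth, because we would see much the same with no such effect at all. We should sample both expression classes within each chromosome, ideally genome-wide, match them on local GC and gene density, and bootstrap by genomic block. The remaining difference at 2–6 kb, probably much smaller, is the association we wanted to measure.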